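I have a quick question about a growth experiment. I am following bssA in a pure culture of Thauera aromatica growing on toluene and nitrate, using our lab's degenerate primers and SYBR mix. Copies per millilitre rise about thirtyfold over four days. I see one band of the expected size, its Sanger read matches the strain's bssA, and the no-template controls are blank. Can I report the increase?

Yes. A band and a Sanger read can mislead when broad primers are used on environmental DNA, where thousands of genomes may each contribute a little unrelated product that SYBR counts. Your template comes from one organism, so that hidden variety is absent, and your checks are reasonable evidence of specificity. You do not need deep sequencing here. Read the copies from your standard curve as usual, confirm that the samples fall within its range, and report the rise with the variation among replicates.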